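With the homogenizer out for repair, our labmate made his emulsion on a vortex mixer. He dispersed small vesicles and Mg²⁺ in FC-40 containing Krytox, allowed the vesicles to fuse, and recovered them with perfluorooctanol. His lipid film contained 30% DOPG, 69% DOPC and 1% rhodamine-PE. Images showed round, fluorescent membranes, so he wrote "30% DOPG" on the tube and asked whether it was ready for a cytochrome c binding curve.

The label probably understates DOPG. Fusion in oil droplets followed by release can retain DOPG roughly three times as well as the other two lipids, making his membranes over half DOPG. That factor comes from one formulation, so vortexed droplets need their own calibration. Using LC-MS with internal standards, he should find each lipid's final-to-initial ratio and divide it by DOPG's to obtain rᵢ. He should then divide each target fraction by rᵢ, rescale to 100% and remake the batch. This correction is unproven, so he must measure the new composition before labeling it.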